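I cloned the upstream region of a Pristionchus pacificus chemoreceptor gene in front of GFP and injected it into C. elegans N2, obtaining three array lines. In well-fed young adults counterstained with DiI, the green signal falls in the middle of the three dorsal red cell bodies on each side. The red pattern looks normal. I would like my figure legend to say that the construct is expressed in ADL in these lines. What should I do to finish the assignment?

ADL is the right reading. The middle cell would need a different name if you were imaging P. pacificus, where a changed set of neurons absorbs DiI and that position most likely holds ASK. Dye uptake is a property of the host, though, and your host is N2. The origin of the promoter does not alter the usual order of ASK, ADL and ASI, so finish with a routine colocalization.

1. Pick transgenic young adults from each of the three lines. After staining, let them crawl on a seeded plate to shed excess dye, then immobilize them on agarose pads and choose animals lying on their sides.
2. Acquire green and red stacks sequentially. Include an unstained transgenic worm and a stained nontransgenic worm at the same settings to exclude bleed-through.
3. Identify the dorsal row in the red channel alone, taking the cell nearest the nose as ASK, the next as ADL and the last as ASI.
4. Overlay the green channel in individual optical sections. A maximum projection can merge cells at different depths, so require both signals to occupy the same soma in the same planes.
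5. Score both sides in several animals per line, and note any other green cells. Extrachromosomal arrays are mosaic, so an occasional dark ADL is expected. Look for a pattern that recurs across the lines.
6. Prepare a panel showing each channel and the merge, with the three cells labeled, the body axes marked and a scale bar.

Your legend can then state that the P. pacificus upstream fragment drives GFP in C. elegans ADL neurons, identified by DiI filling and position. Keep the host's name in that sentence, because the experiment describes what the fragment does in C. elegans. Its native expression is a separate question that this figure need not answer.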